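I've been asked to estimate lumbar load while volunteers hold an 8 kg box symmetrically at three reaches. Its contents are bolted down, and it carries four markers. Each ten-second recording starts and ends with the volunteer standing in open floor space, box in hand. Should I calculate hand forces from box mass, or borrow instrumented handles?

Shifting contents won't matter, since they're bolted down. I would be imposing a force, though, and a wrong imposed value contaminates whatever is calculated from it. Radical counts may go wrong that way when a fit assumes a protein's absorbance is unchanged by its binding partner.

In lifting, mass-based forces can inflate and shift spinal peaks in the outer quarters of handling. Labs differ on this, so those peaks need checking against measured forces or the maximum pelvis residual. But the error needs a surface sharing the weight, and nothing except the hands touches my box during recording.

I'll use the mass. Each hand gets half the force needed to support and accelerate the box, about 39 N downwards when still, and I'll compare the three reaches directly.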